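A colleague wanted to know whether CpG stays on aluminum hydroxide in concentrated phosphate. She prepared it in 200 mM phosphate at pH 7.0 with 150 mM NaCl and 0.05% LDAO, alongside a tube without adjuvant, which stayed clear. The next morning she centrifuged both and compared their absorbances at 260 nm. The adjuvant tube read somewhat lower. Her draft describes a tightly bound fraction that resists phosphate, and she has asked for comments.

Accepting this draft could mistake detergent-driven loss for tight binding. At 200 mM phosphate, aluminum hydroxide becomes negative, leaving CpG free and exposed to LDAO. At 0.05%, the detergent can remove that CpG, apparently by precipitation. Her clear control offers no reassurance, because the loss can be invisible at pH 7. Both tubes may have lost different amounts, biasing her estimate either way.

The missing tube contains CpG with neither aluminum nor LDAO. She should process it in replicate beside her original control, read both against matched blanks, and calculate recovery as concentration with LDAO divided by concentration without it. The effect has not appeared consistently across laboratories, so this check should decide the matter.

If recovery is incomplete, she should confirm the cause by omitting components individually, then reduce LDAO until recovery is complete within replicate error. She can then remeasure binding as 1 − (sample concentration/control concentration) and compare it with the adjuvant's CpG-free zeta potential. Some adsorption may remain, but her present tubes cannot establish it.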